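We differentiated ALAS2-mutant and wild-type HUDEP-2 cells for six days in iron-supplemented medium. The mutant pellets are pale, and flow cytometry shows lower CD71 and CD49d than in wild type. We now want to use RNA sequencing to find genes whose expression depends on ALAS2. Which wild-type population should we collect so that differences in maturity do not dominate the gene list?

Each marker's signal reflects stage plus any shift caused by disturbed heme and iron metabolism. That shift can lower both CD71 and CD49d in less mature cells. Their agreement therefore confirms nothing, and matching gates may collect different stages.

Evidence for this reversal is narrow, so let your own blinded cytospins set the direction. Check that differentiation with 1 mM 5-aminolevulinic acid restores mature forms. If mutants lag, sequence unsorted wild type harvested earlier, when it looks no more mature than the mutant. Deficits that persist are unlikely to reflect delay alone.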